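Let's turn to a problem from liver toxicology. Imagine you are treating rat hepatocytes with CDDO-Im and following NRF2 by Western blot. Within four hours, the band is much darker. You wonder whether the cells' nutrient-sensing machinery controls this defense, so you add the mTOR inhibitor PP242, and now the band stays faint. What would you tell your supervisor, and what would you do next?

Most people would say that unstable NRF2 needs mTORC1-driven translation, but that assumes PP242 hit nothing else. In HEK293T cells, its block can occur where Torin1, rapamycin and starvation leave induction standing, which suggests another target. The evidence is modest and laboratories differ, so ask your own hepatocytes.

Measure the NRF2 rise under each of those treatments beside vehicle and PP242. Watch Torin1 especially, because rapamycin leaves much 4E-BP1 phosphorylation untouched. Dose Torin1 and PP242 to silence S6K and 4E-BP1 phosphorylation equally. If PP242 stands alone, suspect an off-target effect. If they agree, test mTOR genetically.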